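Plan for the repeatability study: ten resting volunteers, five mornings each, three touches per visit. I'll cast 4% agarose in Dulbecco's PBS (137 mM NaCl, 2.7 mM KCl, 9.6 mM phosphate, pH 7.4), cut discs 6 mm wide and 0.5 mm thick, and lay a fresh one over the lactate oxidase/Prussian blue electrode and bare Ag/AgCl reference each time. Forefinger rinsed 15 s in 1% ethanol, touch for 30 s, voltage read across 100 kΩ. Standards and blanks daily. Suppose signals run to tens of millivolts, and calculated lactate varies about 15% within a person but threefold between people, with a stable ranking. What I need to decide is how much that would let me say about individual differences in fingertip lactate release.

Your voltage measures current through the resistor, about 100 nA per 10 mV, from Prussian blue reducing the peroxide made by lactate oxidase. It therefore tracks lactate delivered to the disc, provided the finger changes little else.

Sweat could shift chloride at the bare reference or pH at the enzyme. However, your disc holds about 14 µL, and a resting touch delivers roughly tens of nanolitres. Even 100 nL of salty sweat would change chloride by less than 1%, shifting the reference by a fraction of a millivolt. Its acid would also be small against 9.6 mM phosphate. Neither comes close to explaining a threefold spread.

Touch itself could contribute through pressure, warming or other electroactive compounds, which blanks without a finger would miss. If no lactate arrived, though, I would expect a contact transient or small offset. Prussian blue operates at a potential that limits interference, and sweat lactate greatly exceeds ascorbate and urate. These effects would need to supply much of your tens of millivolts, which is unlikely. A touch on an enzyme-free electrode would confirm that cheaply.

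You could therefore say that these volunteers show repeatable individual differences in fingertip lactate release under this protocol. Threefold is far beyond 15% variation, although close neighbours in the ranking may be indistinguishable. Report the amount collected per 30-second touch. Release combines sweat output with lactate concentration, so the result would not by itself establish differences in sweat concentration or blood lactate.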